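Read hastily, a flat KIM-1 result says that a compound has spared the kidney cells in a chip. But this injury marker must be produced and then shed, and cells can die without its rising, possibly because shedding is suppressed.

A blank in BioID, which marks a protein's neighbours with biotin, can mislead too. Some close neighbours take the mark poorly, perhaps having few accessible attachment sites. In both methods, the event must pass another hurdle to be seen.

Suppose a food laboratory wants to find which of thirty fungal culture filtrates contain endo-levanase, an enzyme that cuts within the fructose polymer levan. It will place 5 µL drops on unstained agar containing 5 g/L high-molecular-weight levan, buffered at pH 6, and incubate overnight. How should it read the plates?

Looking for clear patches would introduce just such a hurdle. Cleavage is the event, like injury or proximity, while digesting the longer fragments is probably the added step, like shedding or accepting biotin. Useful filtrates might be written off.

Levan also has a peculiarity: cutting it can make the agar cloudier. E. coli expressing one endo-levanase produces a wide turbid halo, though the concentrated pure enzyme gives a clear centre with a turbid fringe. Fungal enzymes may differ, so begin with a trial plate and regard either change as a possible positive. Melt plugs from the zones, distant agar and a medium-only spot, then compare them by thin-layer chromatography. A ladder of short sugar chains confined to the zones would support internal cutting.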